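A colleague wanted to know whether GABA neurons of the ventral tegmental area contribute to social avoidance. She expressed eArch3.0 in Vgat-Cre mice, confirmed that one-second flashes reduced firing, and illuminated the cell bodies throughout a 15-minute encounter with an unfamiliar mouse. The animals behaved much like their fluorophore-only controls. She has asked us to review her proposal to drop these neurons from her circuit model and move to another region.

Repeat the experiment with eNpHR3.0 before removing these neurons from the model. In awake mice, their suppression by eArch3.0 can wear off within a minute, so most of the encounter may have passed with little inhibition. Neither Arch's strong currents nor the flash test tells us what happened ten minutes in. With continuous 532 or 561 nm light at about 10 mW, eNpHR3.0 can stay effective for half an hour.

That advice rests on sparse evidence, and not every lab finds the same, so she should record responsive units through full encounters, including in her existing Arch mice. Divide light-on firing by light-off firing from comparable social behavior and multiply by 100. Resolve the opening minute in seconds and the remainder in minutes. Compare each bin with 100% using Bonferroni-corrected one-sample tests, and look for upward drift.

If suppression stays equally deep and behavior still matches identically illuminated controls, the negative result becomes informative, although residual firing remains possible. Until then, the role of these cells is unresolved.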